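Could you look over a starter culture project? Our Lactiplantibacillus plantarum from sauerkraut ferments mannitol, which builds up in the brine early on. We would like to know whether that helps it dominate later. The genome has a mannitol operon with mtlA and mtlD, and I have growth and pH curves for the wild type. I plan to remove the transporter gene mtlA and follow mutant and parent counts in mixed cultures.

I would spend that deletion on mtlD, which encodes mannitol-1-phosphate dehydrogenase, once you have searched the genome for substitutes. Your species has many phosphotransferase systems. If another admits mannitol, an mtlA mutant will go on fermenting it, and the trait will look unimportant. I am extrapolating from limited evidence on sorbose in E. coli, so check the mutant as follows.

1. Give washed cells about 72 hours in defined medium with mannitol as the only sugar, including parent and sugar-free controls.
2. For each strain, calculate R as the growth-curve area in low-sugar broth with mannitol divided by the area without. A mutant R reproducibly above one, especially with extra acid, suggests continued fermentation.
3. Treat R reproducibly below one as inhibition, possibly from accumulated mannitol phosphate. Titrate toward a dose that helps the parent and spares the mutant.
4. Verify normal glucose growth and rescue by restored mtlD.
5. Run the mixed cultures with and without mannitol. The strain ratio should hold steady without it.

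If brine levels of mannitol inhibit the mutant, its decline reflects both sensitivity and lost food, and you should report it that way.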